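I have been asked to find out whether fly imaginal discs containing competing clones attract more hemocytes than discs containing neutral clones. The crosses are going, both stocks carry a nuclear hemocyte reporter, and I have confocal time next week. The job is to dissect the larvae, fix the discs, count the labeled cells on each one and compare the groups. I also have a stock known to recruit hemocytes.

My instinct is to skip washing and keep every cell. But discs sit in hemolymph, so any disc carries an erratic load of loose hemocytes that can bury recruitment. Recruited cells seem to grip harder. If controls lose more during washing, that unequal loss is my signal.

I will fix in 4% paraformaldehyde for 30 minutes at room temperature, then start with three or four 10-minute washes in PBS with 0.1% Tween-20, rotating gently. Soaking may leave the loose cells behind, while rough washing strips both groups.

Other labs have had mixed results, so I need my own curve first. I will mount neutral and known recruiting discs after each of zero to five washes and plot counts against wash number. I want the point where controls are low and consistent but recruiting discs still hold cells. That protocol then stays constant for fresh experimental samples.

I will also compare nuclear areas, since flattened cells should show larger nuclei. My figure will report wash-resistant hemocytes per disc, with wash number, duration and agitation.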